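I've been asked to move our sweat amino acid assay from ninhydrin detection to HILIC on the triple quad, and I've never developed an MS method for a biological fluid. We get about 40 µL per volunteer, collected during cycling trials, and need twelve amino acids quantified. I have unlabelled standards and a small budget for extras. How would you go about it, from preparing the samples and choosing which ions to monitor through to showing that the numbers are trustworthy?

Use a simple dilution method without derivatisation, and spend your budget on a labelled amino acid mix, because sweat salt varies widely and suppresses each analyte differently. Check its coverage, as inexpensive algal hydrolysates usually lack glutamine, asparagine and tryptophan.

1. Standardise skin washing, collection site and timing. Cap samples promptly, centrifuge and store at −80 °C. Wear gloves and run collector blanks, since fingerprints are rich in amino acids.
2. Mix 10 µL of sweat with 10 µL of internal standards and 180 µL of 85% acetonitrile containing 0.1% formic acid. Chill, spin for ten minutes and inject 1 to 2 µL.
3. Use a 100 × 2.1 mm amide column at 0.3 mL/min and 35 °C, with 10 mM ammonium formate and 0.1% formic acid in both phases. Run from 90% to 50% acetonitrile over 12 minutes, then re-equilibrate for at least ten column volumes.
4. Infuse each standard in positive mode and optimise two transitions from [M+H]+ where possible, avoiding sodium adducts. Typical quantifiers are 76/30 for glycine, 90/44 for alanine, 106/60 for serine and 116/70 for proline. Leucine and isoleucine share 132/86, so they need chromatographic separation, as do lysine and glutamine.
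5. Prepare seven or eight calibrators in 50 mM sodium chloride and treat them like samples. Start at 2 to 1,000 µM, adjusting from your ninhydrin results, since serine may exceed this. Fit area ratios with 1/x weighting.
6. Validate with five replicates at three levels on three days, aiming for bias and CV within 15%, or 20% at the quantification limit. Check spike recovery in six volunteers' sweat, dilution linearity, carryover and storage stability.
7. Compare 20 or more samples with ninhydrin using a Bland-Altman plot, pooling where volume is short.

If salt swamps a peak, dilute further or shift the gradient. If glycine remains too weak, AccQ-Tag derivatisation with reversed phase is a good fallback. Collect a large sweat pool early, and run an aliquot every ten injections.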